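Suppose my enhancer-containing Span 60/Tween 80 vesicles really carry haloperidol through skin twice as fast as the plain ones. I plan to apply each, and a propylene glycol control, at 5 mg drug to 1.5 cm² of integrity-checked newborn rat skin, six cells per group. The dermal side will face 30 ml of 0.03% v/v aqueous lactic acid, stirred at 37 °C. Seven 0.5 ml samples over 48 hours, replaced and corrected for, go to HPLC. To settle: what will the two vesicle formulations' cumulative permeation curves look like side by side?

Your HPLC measures haloperidol dissolved in the receiver, which tracks passage through skin only while that fluid can accept more drug. Haloperidol is poorly soluble in neutral water, so saturation could in principle flatten both curves onto the same ceiling. However, 0.03% lactic acid is roughly 3.5 to 4 mM, with a pH a little above 3. Your 30 ml holds over 100 µmol of acid against only 13 µmol of drug, ample to convert it all to the more soluble lactate. Even complete transfer would give just 0.17 mg/ml, against a capacity of roughly 1 mg/ml. Realistic partial transfer will leave you comfortably in sink conditions.

Could something else supply or hide the signal? Skin leachates absorb UV, but ordinary chromatographic separation should distinguish them from haloperidol. Barrier deterioration is more plausible, since thin newborn skin will spend two days against warm, acidic fluid, and an initial integrity check cannot see later damage. To erase a twofold difference, though, leakage would have to dominate transport for much of the run. The acid is dilute and faces the dermis, while the stratum corneum tolerates mild acidity, so I would expect at most some late upward bending in all groups. If the enhancer did nothing, the vesicle curves would overlap from the earliest samples, well before such damage.

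Donor depletion could also narrow the gap, but an illustrative flux of 10 µg/cm² per hour removes only 0.72 mg in 48 hours, about 14% of the dose. Marked convergence would need considerably faster transport.

You should therefore see two clearly separating curves. After a lag, each will rise roughly linearly, with the enhancer vesicles showing about twice the slope and reaching about twice the cumulative amount at 48 hours, somewhat more if they also shorten the lag. Your receiver will not impose a shared plateau.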